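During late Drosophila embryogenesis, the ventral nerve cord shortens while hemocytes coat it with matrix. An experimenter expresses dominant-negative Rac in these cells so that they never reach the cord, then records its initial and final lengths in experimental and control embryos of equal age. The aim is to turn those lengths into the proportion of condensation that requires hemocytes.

Begin by defining fractional shortening as S = (initial length − final length)/initial length.

Let controls shorten by C and embryos lacking hemocytes by A. The desired proportion is D = 1 − A/C.

Immobilized hemocytes, however, go on laying down collagen IV in the head, and these embryos suffer herniated guts, distorted cords and an additional loss of shortening, E. Their shortening is therefore T = A − E. Substituting gives:

1 − T/C = D + E/C.

The estimate is too high by E/C. Evidence that E is positive is sparse and supplies no correction factor, so A must be measured directly. Measuring T alongside it checks the sign.

To obtain A, prevent hemocyte formation with a suitable serpent allele. Verify absence everywhere, including the head, at stages 13–14 and afterward. Follow length and tail position from stage 15 through both condensation phases at matched ages, counting and separating damaged embryos. Then calculate 1 − A/C, which represents all hemocyte functions together.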